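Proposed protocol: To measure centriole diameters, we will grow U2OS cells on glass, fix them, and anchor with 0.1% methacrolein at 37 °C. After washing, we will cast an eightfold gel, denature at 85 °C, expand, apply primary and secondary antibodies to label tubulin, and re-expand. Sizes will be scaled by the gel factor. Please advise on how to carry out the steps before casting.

Comments: Antibody bulk is the familiar worry, but labelling after expansion makes its contribution small.

More consequential is a reaction whose length is left open, inviting a long incubation as insurance. Once a reaction has done its job, further time may chiefly feed unwanted changes. DNA nanostructures left warm long after folding gather into clumps, probably by sticking to one another. Here the open-ended reaction is anchoring, and prolonging it keeps centrioles from swelling fully, probably by overfixing them. The gel still swells, so the calculated diameters would be too small.

The useful window happens to be narrow. Relative to 7–10 minutes, expect rings about 15% smaller at 20 minutes and a third smaller at three hours.

1. Anchor for 7–10 minutes, separately from gelation.
2. Remove the solution promptly and wash two or three times in PBS, five minutes each.
3. After expansion, compare about 20 end-on rings with an independent native diameter for that marker.
4. If their expansion differs from the gel's, test 3, 7, 10 and 20 minutes and choose the closest match.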